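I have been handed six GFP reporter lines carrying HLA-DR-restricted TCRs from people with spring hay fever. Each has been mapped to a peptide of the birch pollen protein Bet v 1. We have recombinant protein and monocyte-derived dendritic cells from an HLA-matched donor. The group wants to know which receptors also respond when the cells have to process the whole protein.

Can I trust unloaded dendritic cells as my zero? That fails when they make the antigen themselves, as with Ro60. They may then display the epitope before I add anything, so a real responder shows little rise. Such a case calls for HLA blockade on unloaded cells and a comparison with monocytes.

Bet v 1 is a plant protein, however, and human cells have no gene for it. My unloaded wells are free of this antigen, so the ordinary comparison is right.

I will load the dendritic cells with a protein titration during overnight LPS maturation, then culture 50,000 of them overnight with 50,000 reporters. My controls will be reporter alone, unloaded cells, mapped peptide and an irrelevant TCR. For each line, I will subtract the unloaded percentage of GFP-positive cells from the loaded percentage, taking my threshold from replicate variation and the irrelevant TCR. A rise that clears it, and that anti-HLA-DR blocks while its isotype does not, counts as recognition of processed Bet v 1.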